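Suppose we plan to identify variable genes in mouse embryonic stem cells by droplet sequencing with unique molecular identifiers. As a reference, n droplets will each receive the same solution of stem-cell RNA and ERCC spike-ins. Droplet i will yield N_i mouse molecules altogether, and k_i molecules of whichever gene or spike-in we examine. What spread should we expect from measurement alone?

Independent capture makes k_i approximately Poisson, with mean and variance N_iM, where M = Σk_i/ΣN_i estimates relative abundance. Hence k_i/N_i has variance M/N_i. Weighting by N_i cancels unequal totals, so V = ΣN_i(k_i/N_i − M)²/(n − 1) should equal M.

In some droplet solution controls, genes nearly satisfy this equality while ERCCs exceed it, so an ERCC fit exaggerates gene noise. Since this varies among laboratories, calculate V/M for both at comparable counts. If genes clearly surpass 1, fit their own trend. If spike-ins alone do, omit them and take V = M.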